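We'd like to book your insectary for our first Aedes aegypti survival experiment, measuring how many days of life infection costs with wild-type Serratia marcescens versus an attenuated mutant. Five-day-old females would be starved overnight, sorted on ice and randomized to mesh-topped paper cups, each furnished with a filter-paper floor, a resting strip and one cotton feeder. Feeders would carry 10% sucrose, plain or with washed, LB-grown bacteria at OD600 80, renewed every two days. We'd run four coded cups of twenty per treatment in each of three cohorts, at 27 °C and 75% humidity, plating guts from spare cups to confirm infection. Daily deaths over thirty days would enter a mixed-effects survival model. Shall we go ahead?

Several handling steps could shorten a mosquito's life independently of infection. Overnight starvation and chilling are stressful, but they are brief and shared by all groups. Paper floors and resting strips absorb droplets, which should matter little at 75% humidity provided drink is available. Washing the bacteria removes most spent LB and its secreted products.

The cotton feeder is more troubling, because it delivers the bacteria while also being the only source of food and water. An OD600 of 80 represents, as a rough estimate, tens of billions of cells per millilitre, and Serratia marcescens ferments sucrose. Over two days at 27 °C, so dense a suspension could consume much of the sugar, accumulate acids and other fermentation products, and coat the cotton with slime. Treated females may therefore face a depleted or unpalatable meal for life, while controls drink ordinary sucrose. Females that stop feeding can die within days, which would look much like lethal infection.

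The mutant does not control for this, since attenuation may also alter metabolism, secretion or biofilm formation, and thus how quickly the feeder spoils. Gut plating confirms that bacteria are present but cannot establish why a mosquito died. Heat-killed bacteria would not reproduce the fermentation, and adding a clean feeder alongside would let females avoid the inoculum to differing degrees.

There is a substantial risk that the estimated days lost would include starvation and dehydration, although the size of that contribution is uncertain. The booking should proceed with one change: offer freshly prepared suspensions for a single exposure of no more than about a day, then give every group, including controls, new feeders of sterile sucrose on the same renewal schedule. The planned gut plating can show whether infection persists. With fair confidence, later survival differences would then reflect infection.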